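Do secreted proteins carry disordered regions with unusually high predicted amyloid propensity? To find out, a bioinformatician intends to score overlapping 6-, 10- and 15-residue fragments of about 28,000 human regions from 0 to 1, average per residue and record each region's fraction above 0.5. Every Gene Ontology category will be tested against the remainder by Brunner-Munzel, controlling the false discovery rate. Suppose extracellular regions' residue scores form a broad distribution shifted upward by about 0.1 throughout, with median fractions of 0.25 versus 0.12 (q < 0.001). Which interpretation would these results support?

The first alternative I would consider is signal peptides. Secreted precursors carry a hydrophobic N-terminal stretch that amyloid predictors tend to score highly, and it can end up inside an annotated disordered region even though it is removed from the mature protein. If that drove your result, you would expect a distinct cluster of very high scores, with most other residues resembling the background. You instead describe a broad distribution shifted upward throughout. Signal peptides are only about 20 to 30 residues long, and their hydrophobic cores are usually predicted to be ordered, so they are unlikely to supply enough residues to do that. Masking them is an easy confirmation, and I would expect the difference to survive.

The cutoff also deserves thought, because a modest shift can carry many residues across 0.5. That can readily account for a shift of 0.1 doubling the median fraction, so the result does not mean that these regions form amyloid twice as readily. However, the whole distribution moves, which shows that the direction of the difference is not a product of your threshold.

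Related proteins and multiple regions from one protein also make the observations partly dependent, so the q value may be optimistic. To erase an effect this large, a few families would have to dominate the category, which is unlikely for one as broad and diverse as extracellular proteins.

These results would support the straightforward interpretation that disordered regions of extracellular human proteins have higher predicted amyloid propensity than the remaining regions, with a median of 25% versus 12% of residues above threshold. The broad shift most likely reflects a general difference in amino acid composition. Keep the word "predicted", since the scores do not establish aggregation in vivo, where glycosylation, disulfides and binding partners matter, or show that the propensity was selected for a function.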